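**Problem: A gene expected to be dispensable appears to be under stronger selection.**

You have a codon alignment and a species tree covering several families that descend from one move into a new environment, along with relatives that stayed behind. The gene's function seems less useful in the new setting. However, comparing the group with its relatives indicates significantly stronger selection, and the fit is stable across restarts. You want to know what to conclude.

The usual approach is to label the entire group as test in RELAX, which forces every family to share one K in ω(test) = ω(reference)^K, where ω is dN/dS. One family can drive K above 1, indicating intensification, while another is significantly relaxed. Stable fits and small p-values do not exclude this.

**Remedy**

1. Map verified inactivating mutations onto the tree. Keep alignable pseudogenes, masking disrupted codons. Apparent intensification alongside pseudogenes suggests mixed regimes or alignment errors.
2. Define subclades by family or by the deepest well-supported splits before running further tests. Avoid groups with only a few short branches.
3. Test each subclade, including its internal branches, against the same explicitly labelled outside reference. Leave the other focal subclades unlabelled, and correct for multiple tests.
4. Compare the K estimates. If their directions agree, keep the pooled summary. If they conflict, report each subclade, and repeat the pooled test without the apparent driver.

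Splitting reduces power, so nonsignificant results are inconclusive. How often signs reverse is not established, and these runs show whether your gene is affected.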